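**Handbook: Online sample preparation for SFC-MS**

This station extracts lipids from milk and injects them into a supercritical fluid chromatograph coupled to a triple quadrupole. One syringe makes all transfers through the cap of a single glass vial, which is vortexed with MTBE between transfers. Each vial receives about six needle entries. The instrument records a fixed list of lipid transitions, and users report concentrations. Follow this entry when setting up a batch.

1. **Cap extraction vials with unbacked PTFE discs.** This choice matters most. On standard PTFE/silicone septa, the facing splits under repeated piercing and MTBE reaches the silicone. Removing that layer can cut polysiloxane background a hundredfold or more.

2. **Install a point style 5 needle, which is conical with a side port.** A blunt tip occasionally cores a disc, leaving debris in the extract or plugging the syringe.

3. **Add labeled standards at the start, chill waiting vials to about 4°C, and avoid delays.** The discs never close up again, and these measures keep evaporation manageable. Do not assume that pierced vials are fit for storage.

4. **Acquire a full scan of a blank that has had all six entries and every mixing step.** Look for ions repeating every 74.019 Da, or about 74 on this instrument. Targeted transitions can hide contaminants that still suppress ionization, and an unpierced blank would be misleadingly clean.

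5. **Verify each new supplier's discs.** Performance may vary, so inspect for leaks and fragments, and weigh punctured vials across the longest queue time.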